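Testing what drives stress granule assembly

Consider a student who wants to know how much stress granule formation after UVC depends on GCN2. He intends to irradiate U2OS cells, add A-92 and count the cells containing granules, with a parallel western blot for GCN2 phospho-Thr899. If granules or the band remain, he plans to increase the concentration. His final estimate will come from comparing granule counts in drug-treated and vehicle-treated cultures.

Neither sign alone justifies more drug. Some UVC-induced granules form without GCN2, and about 5 µM A-92 blocks the phospho-eIF2α rise while leaving Thr899 mostly phosphorylated. Escalating to 20 µM raises phospho-eIF2α even without irradiation, confounding the counts. Since the gap between the bands varies among laboratories, he should first measure both against their total proteins across a dose series, with and without UVC, alongside GCN2-deficient cells. If Thr899 persists, he should begin counting granules at the lowest dose that removes the GCN2-dependent eIF2α response and leaves unirradiated cells at baseline.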